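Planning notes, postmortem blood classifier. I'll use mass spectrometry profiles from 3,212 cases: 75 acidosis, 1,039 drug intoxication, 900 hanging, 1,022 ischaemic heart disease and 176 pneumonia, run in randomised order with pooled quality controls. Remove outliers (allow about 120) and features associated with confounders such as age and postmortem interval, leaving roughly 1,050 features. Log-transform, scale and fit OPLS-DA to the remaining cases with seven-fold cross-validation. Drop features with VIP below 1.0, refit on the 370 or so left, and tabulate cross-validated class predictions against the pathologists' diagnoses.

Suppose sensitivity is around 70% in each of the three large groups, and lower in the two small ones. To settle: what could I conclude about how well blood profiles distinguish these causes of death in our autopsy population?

Let's start where the labels get used twice. We choose features by VIP using every case, so each held-out fold has already influenced the model. That can manufacture accuracy when a few features are picked from thousands in a small study. But we have about 3,100 cases, roughly a thousand per large group, and keep a third of the features, compressed into a few components. Guessing by group size gives about 30% sensitivity. Leakage would have to supply forty points, and a rough expectation here is a few at most. Repeating selection inside each fold would remove it.

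Now we follow the blood. Any tube preservative, extraction solvent or plastic can add peaks or suppress ions, and columns drift. To mimic diagnosis, these must track cause of death. Randomised order protects us during the run, and nothing suggests the groups were collected differently. Drugs themselves may help identify intoxications, but that is real information in the blood, although the pathologists also use it.

So we could conclude that blood profiles distinguish intoxication, hanging and ischaemic heart disease moderately well, matching the pathologist in about seven of ten cases, perhaps slightly fewer in new ones. Acidosis and pneumonia are detected less reliably, possibly because the model favours larger classes. This applies to non-outlying cases within these five diagnoses, and we should read specificity and predictive values from the same table before relying on individual calls.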